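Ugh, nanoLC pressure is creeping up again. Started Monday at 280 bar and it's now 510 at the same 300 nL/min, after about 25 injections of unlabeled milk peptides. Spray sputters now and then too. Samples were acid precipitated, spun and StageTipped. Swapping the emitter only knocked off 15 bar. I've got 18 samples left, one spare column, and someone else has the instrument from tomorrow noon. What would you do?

My bet is a column inlet clogging with residual milk fat, protein or StageTip particles.

1. Depressurize, disconnect the column and restart flow. If pressure stays high, replace the blocked upstream line, filter or trap.
2. Otherwise, wash the column with 80 to 90% acetonitrile for 30 minutes. Unless it returns near 280 bar at starting conditions, fit the spare.
3. Meanwhile, spin the samples at 16,000 g for 10 minutes and transfer, avoiding pellet and surface film.
4. Run a standard. If sputtering persists, purge air and check fittings.
5. Queue priority samples first, today. Eighteen one-hour cycles need starting by about 4 pm to leave washing time.

Freeze whatever won't fit, and add a 10 kDa filtration next prep.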